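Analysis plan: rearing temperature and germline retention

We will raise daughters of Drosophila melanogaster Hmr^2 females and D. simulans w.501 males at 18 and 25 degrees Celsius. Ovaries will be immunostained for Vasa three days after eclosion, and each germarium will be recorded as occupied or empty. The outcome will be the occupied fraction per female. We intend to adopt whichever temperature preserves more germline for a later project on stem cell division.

Occupancy will be scored with an anti-Vasa antibody that recognizes both parental proteins. The customary DSHB rat monoclonal misses germ cells in this cross from the germarium through stage 3. It would record occupied germaria as empty at both temperatures and could conceal the difference on which our choice rests. Its staining of older egg chambers will not be accepted as a control, because those chambers stain even while early cells go undetected.

We will fix ovaries for 30 minutes in 3.7% formaldehyde and apply a cross-reactive rabbit polyclonal, starting at 1:500. Before scoring begins, the antibody must stain germaria from pure melanogaster and pure simulans females. Imaging conditions will be set on hybrid germaria and held constant across groups.

Most germaria in this cross really do lack germ cells, so we will examine every intact germarium to capture the occupied minority. Females will be the units of comparison, with temperature concealed from the scorer. We will adopt the temperature giving higher occupancy with the validated antibody, or the more convenient one if there is no clear difference.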